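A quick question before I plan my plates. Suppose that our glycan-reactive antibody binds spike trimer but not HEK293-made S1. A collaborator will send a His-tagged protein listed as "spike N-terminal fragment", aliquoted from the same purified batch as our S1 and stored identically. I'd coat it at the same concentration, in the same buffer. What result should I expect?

This sounds like carrying a negative from a subunit over to a piece of it, which is unsafe. An antibody can fail on S1 and bind strongly to the smaller N-terminal domain, perhaps because cutting the chain elsewhere changes exposure or glycan processing. For that to happen, though, there must be two different constructs.

You have only one. Whatever its label says, an aliquot of the same batch is your S1, with the same ends and the same glycans. Expect it to be negative again. Coat it as planned, with no special allowance for a different answer, and record the result as a repeat measurement of S1.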